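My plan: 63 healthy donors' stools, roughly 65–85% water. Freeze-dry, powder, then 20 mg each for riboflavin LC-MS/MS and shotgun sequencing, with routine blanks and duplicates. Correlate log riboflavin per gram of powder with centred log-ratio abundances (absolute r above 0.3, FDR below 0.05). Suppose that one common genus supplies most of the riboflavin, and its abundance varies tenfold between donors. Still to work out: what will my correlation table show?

The obvious expectation is that the producing genus will correlate positively with riboflavin. Water content could blur this in wet stool, since solids range from 15% to 35%, a little over twofold. However, freeze-drying removes that dilution, and both measurements come from the same powder. A tenfold range in the main supplier should also outweigh moderate scatter from diet and total microbial load. With 63 donors, an r of roughly 0.45 would usually survive correction across a hundred genera.

The expectation holds. The table should show that genus as a clear positive hit, probably the strongest, passing both thresholds, with perhaps weaker correlations for genera that vary alongside it.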